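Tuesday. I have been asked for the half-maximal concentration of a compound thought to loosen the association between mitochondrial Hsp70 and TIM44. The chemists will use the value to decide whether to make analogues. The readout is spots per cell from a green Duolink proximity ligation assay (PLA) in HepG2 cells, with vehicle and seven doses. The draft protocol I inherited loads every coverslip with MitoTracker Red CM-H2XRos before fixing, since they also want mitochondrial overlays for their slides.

The fit will only be as good as the counts, and that dye can lower PLA counts. Could I just normalize to vehicle? Only if the fractional loss is the same at every dose. Uptake depends on membrane potential, so if high doses depolarize mitochondria, the loss might vary along the curve and shift my midpoint. The effect is too poorly documented for me to correct afterward.

I will therefore seed two sets at every dose and process them together. The curve will come entirely from coverslips without MitoTracker, using whole-cell projections, one threshold from dye-free negative controls, and total spots divided by nuclei. The stained partners will supply single-plane overlays.

I also need mitochondrial content, since losing mitochondria could look like potency. The stained set can provide it, unless potential changes, in which case I will use immunofluorescence on extra coverslips. If content moves, I will also fit mean dye-free spots divided by mean content.

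To see whether the dye matters here, I can image both sets identically and calculate 1 − (stained/unstained spots per cell) at each dose.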